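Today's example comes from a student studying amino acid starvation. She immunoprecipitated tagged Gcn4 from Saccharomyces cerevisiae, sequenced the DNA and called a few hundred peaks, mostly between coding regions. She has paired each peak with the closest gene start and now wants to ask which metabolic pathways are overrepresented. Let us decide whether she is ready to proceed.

Ask yourselves when the closest gene would be a poor guess. In human cells, a factor often binds enhancers that act over long distances, skipping genes along the way. For enrichment there, we overlay documented enhancer-gene links without widening the enhancers. Then, because the documentation is so patchy, we let every unlinked peak default to its closest gene.

Now look at her organism. Budding yeast has a compact genome, and its upstream activating sequences generally work within several hundred bases of the promoters they control. An intergenic Gcn4 peak is ordinarily a promoter peak already. The long-range regulation that motivates a link map is essentially absent, so she has no reason to build one.

She should take the ordinary care where two divergent genes share an upstream region, since either or both may respond. Beyond that, her assignments stand. She can test the pathways against a suitable yeast gene background, correct for multiple testing, and interpret the results in the usual way.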